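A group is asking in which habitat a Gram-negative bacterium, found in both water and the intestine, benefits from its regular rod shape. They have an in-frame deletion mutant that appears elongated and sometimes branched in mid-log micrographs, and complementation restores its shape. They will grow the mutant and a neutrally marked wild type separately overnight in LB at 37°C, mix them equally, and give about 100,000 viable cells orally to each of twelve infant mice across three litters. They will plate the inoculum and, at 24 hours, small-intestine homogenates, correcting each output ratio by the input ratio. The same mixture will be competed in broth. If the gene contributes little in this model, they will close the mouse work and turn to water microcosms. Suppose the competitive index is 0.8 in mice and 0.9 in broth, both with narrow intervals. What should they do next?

An index of 0.8 in mice against 0.9 in broth leaves little disadvantage specific to the intestine. Twelve mice across three litters, with narrow intervals, make chance or an unusual litter a poor explanation, and the input correction handles unequal mixing. Complementation ties the shape defect to the gene. An elongated cell yields one colony despite its extra mass, but that would tend to penalise a mutant that elongates in the host, so it is unlikely to conceal a large defect.

The inference about shape, however, requires that the competitors differed in shape when it mattered. The micrographs show mid-log cells, whereas the mice received overnight cultures. Many Gram-negative rods become short on entering stationary phase because division continues as growth slows, and defects that develop during rapid elongation can largely disappear. Nothing given establishes that the mutant was misshapen when swallowed.

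Would renewed growth in the mouse make up for this? Twenty-four hours allows many divisions, so the defect could return, and the result does suggest that the gene matters little for multiplication once cells are established. But surviving the stomach, meeting bile and penetrating mucus come early, and these are steps at which a long or branched cell could fare badly. A mutant that passed through them as a short rod could score 0.8 even if rod shape were very important for establishment. The broth competition contains none of these barriers and cannot expose the problem. The group would then leave the intestine having missed the very benefit they were seeking.

Whether the overnight cells really recover is uncertain, but it is plausible and takes only a day to check. The mouse work should stay open while the group compares both strains under the microscope, grown exactly as for the inoculum and at mid-log. If the defect fades overnight, they should repeat the competition with visibly abnormal mid-log cells. If it persists undiminished, the present result stands and they can move to water.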